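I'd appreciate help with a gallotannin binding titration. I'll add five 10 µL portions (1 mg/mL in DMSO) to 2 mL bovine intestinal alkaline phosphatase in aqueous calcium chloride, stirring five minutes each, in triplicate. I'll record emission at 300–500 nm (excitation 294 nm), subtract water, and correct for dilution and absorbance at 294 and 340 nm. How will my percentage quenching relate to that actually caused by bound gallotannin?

The five additions deliver 50 µg of gallotannin into 2.05 mL, giving about 24 µg/mL, or roughly 15 to 25 µM depending on galloyl content. DMSO reaches 2.4% by volume, and dilution is equally small and already corrected.

DMSO could mimic binding by perturbing the enzyme or quenching tryptophan, since it rises in step with the ligand. However, unfolding a robust enzyme such as intestinal alkaline phosphatase generally takes far more solvent, and stirring disperses each portion within seconds. DMSO also absorbs little at 294 nm and is a poor tryptophan quencher. A rough expectation is a signal change of a few percent at most, which would matter only if total quenching were similarly small.

Light absorption by gallotannin is a larger effect. A rough final absorbance of 0.5 to 1 at 294 nm in a 1 cm cell, with much less at 340 nm, would alone reduce the signal about two- to threefold. The planned correction, multiplying by 10 raised to half the sum of the two absorbances, addresses this for emission at 340 nm. It is least exact at the last additions, particularly if tannin-protein complexes cause haze. The water Raman band lies near 327 nm, so its slight oversubtraction matters little at 340 nm with a reasonable protein signal.

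Free gallotannin could also quench by collision. A diffusion-limited rate of roughly 10¹⁰ per molar per second, a lifetime of 3 ns and a concentration of 20 µM give under 0.1% quenching, which is negligible. Five minutes should meanwhile be ample for binding.

The corrected percentage at 340 nm should therefore approximate the quenching caused by bound gallotannin, with roughly a few percentage points of systematic uncertainty, greatest at the final additions. A matched DMSO titration would refine a small effect. The percentage describes fluorescence lost through binding and need not equal the percentage of enzyme occupied.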